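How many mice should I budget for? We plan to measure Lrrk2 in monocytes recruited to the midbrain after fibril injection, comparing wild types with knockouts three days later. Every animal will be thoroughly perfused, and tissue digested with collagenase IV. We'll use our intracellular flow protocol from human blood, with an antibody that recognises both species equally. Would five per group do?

Blood contamination is the usual worry with brain monocytes, but thorough perfusion addresses it.

Your numbers assume that a stain sufficient for one target will register another. Below a detection threshold, however, real responses look absent. Similarly, a guidance protein dose that repels some cultured neurons leaves others evenly scattered, although they respond to five times more.

Your wild types may be the overlooked responders, because cultured mouse macrophages hold only about one-fifth the human amount of LRRK2. You could spend the cohort comparing background with background.

Change the animals before settling their number. Endogenous protein is probably too sparse, and new clones may not help. Order BAC transgenics carrying unmutated mouse Lrrk2 under its own promoter (JAX 012466), which approach human levels. Pilot their spleens against knockouts and a few nontransgenic littermates. Then size the cohort from the scatter in knockout-subtracted transgenic medians, reporting these as overexpression measurements.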